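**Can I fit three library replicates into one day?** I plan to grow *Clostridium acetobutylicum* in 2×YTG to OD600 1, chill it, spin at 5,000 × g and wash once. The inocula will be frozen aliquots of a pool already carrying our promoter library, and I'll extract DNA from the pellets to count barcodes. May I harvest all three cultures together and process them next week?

**Best answer:** Yes. A library, a dense culture and a single wash do resemble a known way of losing diversity. When cells are being prepared to receive DNA, their age can limit how many take it up. In this organism, electroporation can be far more productive with a harvest at OD600 0.2–0.25, five times the culture and two washes. That gain isn't seen in every lab, so check it if you ever rebuild the pool.

But the problem requires a step in which DNA has to enter cells, and your plasmids are already inside. Their competence has no bearing on a barcode count. Start three separate cultures, harvest each at OD600 1, wash once and freeze the pellets at −80°C. Then extract them together next week.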